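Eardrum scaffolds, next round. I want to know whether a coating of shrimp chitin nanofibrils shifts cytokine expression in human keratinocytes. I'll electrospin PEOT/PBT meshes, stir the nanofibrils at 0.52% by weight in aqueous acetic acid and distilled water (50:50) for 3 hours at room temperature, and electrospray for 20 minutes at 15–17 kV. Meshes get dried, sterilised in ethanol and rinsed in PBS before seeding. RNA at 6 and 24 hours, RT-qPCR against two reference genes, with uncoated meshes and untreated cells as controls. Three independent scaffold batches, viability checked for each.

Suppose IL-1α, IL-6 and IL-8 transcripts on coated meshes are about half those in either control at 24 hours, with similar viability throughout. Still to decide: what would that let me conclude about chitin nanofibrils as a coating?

I could conclude that the nanofibril coating lowers IL-1α, IL-6 and IL-8 transcripts in keratinocytes by about half at 24 hours, provided the three batches agree. Uncoated meshes match untreated cells, which ties the drop to the coating, and similar viability argues against toxicity.

Would the acetic acid have turned the chitin into something else? Deacetylation needs hot concentrated alkali, and appreciable hydrolysis needs far harsher acid. Three hours in a weak acid at room temperature mainly protonates surface amines and disperses the fibrils. Drying, ethanol and PBS then clear the residue, so I am still testing chitin nanofibrils.

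I'll report reduced basal pro-inflammatory gene expression in vitro and take the coating forward.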